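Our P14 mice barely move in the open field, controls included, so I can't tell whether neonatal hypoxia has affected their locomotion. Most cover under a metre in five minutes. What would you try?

I'd test at P18 to P21 if your design allows. At P14, the eyes are only just opening, and a pup alone in a cool, unfamiliar arena often sits still, so your controls may be perfectly normal.

If it has to be P14, make the arena more like home. Use a box about 20 to 25 cm across, dim light and a floor warmed to around 30°C. Add a thin, even layer of the litter's own bedding, since familiar odour encourages movement. Let the cage settle in the room for 30 minutes, and take each pup straight from the nest.

Try this on a spare litter, comparing warmth alone with warmth plus bedding. Watch a few existing videos too, because trackers can lose small pups or filter out slow steps. If pups walk well at home but freeze in the arena, the setting is the problem. If they're sluggish at home too, check their weights and the dam's care.

Should distances stay low, use tests that depend less on exploration, such as grip or wire hanging and scored gait, then add rotarod after weaning. Record weight and eye opening, since hypoxia can delay development, and account for litter in the analysis. For now, treat your results as inconclusive, because the controls leave little room to detect a deficit.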